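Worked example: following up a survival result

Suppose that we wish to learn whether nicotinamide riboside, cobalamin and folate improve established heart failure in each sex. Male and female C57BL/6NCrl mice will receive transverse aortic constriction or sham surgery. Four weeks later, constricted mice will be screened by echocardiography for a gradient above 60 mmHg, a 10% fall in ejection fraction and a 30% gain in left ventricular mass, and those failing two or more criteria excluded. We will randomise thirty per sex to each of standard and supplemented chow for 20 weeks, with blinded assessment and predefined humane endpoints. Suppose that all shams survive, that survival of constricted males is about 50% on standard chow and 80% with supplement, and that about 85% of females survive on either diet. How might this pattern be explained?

The simplest explanation is that the supplement reduces deaths from heart failure, and that only the males became ill enough within 20 weeks to reveal this.

In males, about 24 of 30 survive with supplement against 15 of 30 without. Randomisation and blinding support a real benefit, although its size is imprecise, and full survival of the shams ties the deaths to constriction.

Female C57BL/6 mice generally decompensate more slowly under pressure overload, and passing the same screen at four weeks does not ensure the same later course. With only four or five deaths per female group, even a halving of mortality would save about two animals, a difference easily lost to chance. The females may therefore respond less, but these numbers cannot establish that.

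To follow up, we should test the interaction between sex and diet in a Cox model, expecting limited power, and compare serial ejection fraction, lung weight and fibrosis. Slower deterioration in supplemented females would indicate a benefit that survival was too insensitive to detect.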